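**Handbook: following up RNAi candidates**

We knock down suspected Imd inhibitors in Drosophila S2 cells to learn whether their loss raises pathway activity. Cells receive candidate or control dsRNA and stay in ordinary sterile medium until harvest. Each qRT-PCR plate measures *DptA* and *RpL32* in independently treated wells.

Hastily rejecting Diptericin here would discard a useful readout.

1. Check the stimulus. Six hours after heavy *Providencia rettgeri* infection, Diptericins can miss inhibitor loss that *Attacin D* reveals. Depending on the stimulus, Toll input can also hide Relish-only repressors.
2. Keep *DptA*, because these cells are unstimulated and far from full induction.
3. Normalize to *RpL32* to correct for input, and report 2^(−ΔΔCt) against control dsRNA.
4. Confirm that depleting a known inhibitor, such as Pickle, raises *DptA*, because findings on these readouts differ between labs.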